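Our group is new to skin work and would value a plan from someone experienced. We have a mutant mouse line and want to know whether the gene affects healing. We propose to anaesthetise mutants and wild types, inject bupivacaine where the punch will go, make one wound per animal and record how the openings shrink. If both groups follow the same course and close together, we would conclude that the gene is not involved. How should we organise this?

The detail that stands out is the bupivacaine under the punch site. In mice it slows early closure, leaving wounds larger for around five days even though they close on the normal day. It can also hide a real genotype difference, since the same dose can affect two genotypes unequally. This is established for transglutaminase 2 knockouts in adult male 129 mice with uncovered wounds and 8 mg/kg given beforehand. Treat it as possible in your line, which means that overlapping curves under the drug would not support your conclusion.

Here is how I would organise the work.

1. Swap the bupivacaine for sterile 0.9% saline and operate under general anaesthesia. This matters most, because careful daily measurement does not by itself recover a hidden difference.
2. Ask your veterinarian to agree pain relief and monitoring, and keep both the same for all animals. Report what you use, as masking by other analgesics is untested.
3. Match mutants and wild types for strain, sex and age, and wound them side by side.
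4. Take a picture on day 0 and every day afterwards, with the camera at a fixed distance.
5. Have someone unaware of genotype outline the wounds and divide every area by its starting value.
6. Compute area under the curve for each mouse, once for days 0–5 and once for the entire course. The day of closure will miss a delay confined to the early period.
7. Check the drug in your own model, because results differ among labs. Randomise a concurrent set of wild types to bupivacaine or saline and follow them through day 5.

In that last comparison I would expect the treated wounds to trail, which would flag a risk of masking. A close match would make masking less likely, but only comparing genotypes without the drug excludes it. Submit the protocol with saline for the main experiment, and name the day 0–5 genotype comparison as a planned outcome.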